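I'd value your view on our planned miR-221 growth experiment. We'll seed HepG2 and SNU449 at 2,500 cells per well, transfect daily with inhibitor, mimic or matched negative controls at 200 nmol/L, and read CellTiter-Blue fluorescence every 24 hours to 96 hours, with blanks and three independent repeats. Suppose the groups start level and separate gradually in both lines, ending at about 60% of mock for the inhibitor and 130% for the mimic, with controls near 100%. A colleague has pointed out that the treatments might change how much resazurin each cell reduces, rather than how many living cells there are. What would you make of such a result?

Your colleague is right that CellTiter-Blue measures total reducing activity, which is cell number multiplied by activity per cell. Since miR-221 can influence PTEN and AKT signalling, some change in metabolism or cell size is plausible. To explain your whole result, though, the inhibitor would have to lower activity per cell by 40% and the mimic raise it by 30%, in two quite different lines, while leaving numbers unchanged.

A modest growth effect gets there more easily. Reaching 60% of mock means losing about three quarters of a doubling over four days, and 130% means gaining about 0.4, out of roughly two to three doublings. Such differences accumulate gradually, as you describe, and fit miR-221's known repression of the cell-cycle inhibitors p27 and p57. A metabolic shift would more likely settle at a fixed offset, although daily transfection could make it build for a while. Even a 10% drop in activity per cell would leave the inhibitor wells at about 67% of mock cell number.

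Transfection toxicity is a poor explanation, because the matched controls stay near mock and the mimic moves in the opposite direction.

I would read this result as miR-221 promoting the accumulation of viable cells in both lines, with inhibition reducing it. The percentages are approximate measures of cell number, and they don't distinguish slower division from increased death. A nuclear count in parallel wells at 96 hours would answer your colleague directly, and I would expect it to agree.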